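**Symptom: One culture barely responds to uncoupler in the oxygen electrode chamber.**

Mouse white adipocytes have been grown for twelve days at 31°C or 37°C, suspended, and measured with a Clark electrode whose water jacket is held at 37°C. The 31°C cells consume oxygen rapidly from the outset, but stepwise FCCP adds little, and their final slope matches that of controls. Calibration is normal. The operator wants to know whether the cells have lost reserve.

**Likely cause:** This pattern can develop when cool-adapted adipocytes enter a warm chamber and begin respiring near their limit. Controls also run faster at 37°C, and the maxima can converge even though the adapted cells would reach the higher one at 31°C. The basal difference, roughly 2.5-fold, survives at both settings.

**Remedy:** Measure fresh samples of each culture with the jacket at 31°C and at 37°C. Recalibrate at each setting, because oxygen solubility and electrode response change with temperature. Equilibrate cells for about 90 minutes without CO2 at the chosen temperature, record the initial slope, titrate FCCP from 1 µM, and finish with rotenone and antimycin. Deduct that last slope from the others and normalize to DNA. Reserve is the corrected peak minus the corrected initial rate.

**Interpretation:** Compare cultures at the same jacket setting, and test for an interaction between growth and chamber temperatures. A higher maximum only at 31°C indicates that warming obscured a gain. Evidence for this effect is limited, so confirm it in your chamber. Until then, report the basal rise without claiming unchanged capacity or lost reserve.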